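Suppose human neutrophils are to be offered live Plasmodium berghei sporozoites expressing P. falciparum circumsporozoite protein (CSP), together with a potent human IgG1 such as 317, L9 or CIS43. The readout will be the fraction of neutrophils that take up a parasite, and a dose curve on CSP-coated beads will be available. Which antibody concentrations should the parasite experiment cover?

Uptake is background plus an Fc-dependent signal, which reflects antibody, target and handling together. Changing the last two can therefore move the curve. Bead uptake largely disappears below 100 ng/mL, yet sporozoites spun together with neutrophils are taken up robustly at 5 ng/mL. Whether target or handling is responsible remains unsettled, but either way beads can rank antibodies without fixing parasite doses. Measure background with a matched Fc-silent N297G antibody and start at 5 ng/mL. Since that dose may not be optimal, titrate around it, trying 125 down to 0.04 ng/mL first.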